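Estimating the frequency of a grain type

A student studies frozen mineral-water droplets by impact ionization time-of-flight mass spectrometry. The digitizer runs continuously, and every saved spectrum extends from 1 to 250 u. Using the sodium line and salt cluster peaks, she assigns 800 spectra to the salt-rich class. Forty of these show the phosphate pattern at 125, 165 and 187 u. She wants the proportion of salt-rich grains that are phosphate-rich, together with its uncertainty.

Dividing by the whole class can mislead when arriving Na⁺ ions start the recording. The sodium line is then lost, and phosphate grains may escape classification while chloride and carbonate grains remain recognizable by their clusters. Such data call for comparing impact-triggered spectra alone.

Here every spectrum begins at 1 u, so Na⁺ at 23 u is always covered, and the ordinary calculation applies. The proportion is p = 40/800 = 5.0%, with a standard error of √[p(1−p)/800], or about 0.8 percentage points.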